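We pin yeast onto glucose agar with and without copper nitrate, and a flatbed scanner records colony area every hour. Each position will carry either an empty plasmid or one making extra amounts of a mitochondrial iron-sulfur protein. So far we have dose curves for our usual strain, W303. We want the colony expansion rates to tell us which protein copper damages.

Suppose expansion follows min(1, surviving activity/required activity). Extra protein then helps only when copper pushes that ratio below one, so spare capacity could hide a target. This explanation is unproven, but extra ferredoxin protects Hap1-defective BY4741 from copper without detectably helping W303 or HAP1-restored cells.

Therefore, pin the plasmids in BY4741 too, and compare each with empty vector. In W303, lower the numerator instead, using partially active alleles at a barely inhibitory dose. Leave antioxidant genes intact, because their loss can cancel the benefit or make extra ferredoxin harmful.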